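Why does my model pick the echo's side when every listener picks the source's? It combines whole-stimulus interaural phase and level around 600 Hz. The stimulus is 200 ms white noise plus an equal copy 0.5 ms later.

Your model is probably reading misleading cues correctly. A 0.5 ms echo creates a comb filter with different notches in each ear. For sources on opposite sides, the effective delay is longer at the ear nearer the source, so its first notch falls closer to 600 Hz and the level difference favors the echo. Meanwhile, with equal amplitudes and symmetric positions, whole-stimulus phase favors neither side.

Across the spectrum, though, these level differences alternate and seem to have little net pull. Expect the echo's side when they agree, which happens when the delay equals each sound's interaural time difference. Averaging also hides a cue: within each auditory band, momentary time differences tend to favor the source while the envelope rises and the echo while it falls. Listeners plausibly emphasize the rises throughout the overlap.

Plot both cues against frequency, then combine auditory filters across roughly 200 to 1500 Hz. Weight instantaneous time differences by 1/(1+exp(-z)), where z is each band's standardized envelope slope, multiplying the two ears' weights. Their histogram should shift toward the source. As a check, play listeners a narrow, slowly ramped band around 600 Hz, which may pull them toward the echo too.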